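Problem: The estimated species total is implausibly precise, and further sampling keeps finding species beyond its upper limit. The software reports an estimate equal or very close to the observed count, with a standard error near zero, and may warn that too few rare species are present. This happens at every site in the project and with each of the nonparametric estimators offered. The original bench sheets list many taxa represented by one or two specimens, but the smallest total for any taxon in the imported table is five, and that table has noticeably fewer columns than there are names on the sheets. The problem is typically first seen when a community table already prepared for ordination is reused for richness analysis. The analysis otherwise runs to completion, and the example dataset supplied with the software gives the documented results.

The rare taxa have almost certainly been filtered out of the imported table, apparently by dropping those with fewer than five individuals for ordination. Nonparametric estimators infer unseen species from the rarest observed ones, so without them the estimate collapses to the observed count and the standard error to nearly zero.

To confirm, look up a few taxa with one or two specimens on the bench sheets. If they have no columns in the table, proceed as follows.

- Return to the unfiltered data, or re-enter the missing taxa from the sheets. Check the preparation script or spreadsheet for an abundance threshold, and for rare taxa merged into genera or an "other" column.
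- Use raw integer counts, with no transformation or standardisation, and keep the individual samples separate for incidence estimators.
- Check that taxon, specimen, singleton and doubleton totals match the sheets at each site, then rerun. The estimates should rise and the intervals widen, although they remain lower bounds.

If the full counts can't be recovered but species lists per sample survive, use Chao2 on those. If only the filtered table survives, report observed richness of taxa with at least five individuals, since no estimator can restore the deleted information.

Keep one untouched master table and derive the ordination version from it. Recalculate any rarefaction, coverage or diversity figures made from the filtered table too.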